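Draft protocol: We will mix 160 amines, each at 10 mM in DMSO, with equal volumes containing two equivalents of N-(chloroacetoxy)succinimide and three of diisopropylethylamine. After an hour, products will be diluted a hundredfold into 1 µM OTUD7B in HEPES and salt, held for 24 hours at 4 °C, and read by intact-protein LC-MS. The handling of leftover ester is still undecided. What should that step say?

Comments: DMSO damage is the familiar concern, but your dilution leaves only 1%, an ordinary assay level.

More important is that nothing is removed between synthesis and detection. Whatever you add to tidy up the chemistry will be present in the assay, where it may disable the thing you are watching. Antimicrobial screens meet this when acidic culture fluid, by an unknown mechanism, flattens the fluorescence peaks of the bacteria used as sensors.

Here the obvious addition is hydroxylamine, and the thing being watched is OTUD7B. That quench can cost this protein its MS signal, probably through destabilisation, even though its close homologue OTUD7A copes. Real binders would then go unseen. Leaving the ester, at up to 50–100 µM, risks background acylation, but OTUD7B can give a usable screen that way. I would write:

1. Incubate our construct under full assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures. Compare absolute signal, mass and adducts.
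2. Quench only if the signal survives. Otherwise add nothing, provided the unquenched blank leaves mostly unmodified protein. If it doesn't, use less ester or purify the products.
3. Include reagent-only wells to measure chloroacetylation, about 76 Da per event.
4. Exclude compounds that label more than once, and retest the remaining hits after purification.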